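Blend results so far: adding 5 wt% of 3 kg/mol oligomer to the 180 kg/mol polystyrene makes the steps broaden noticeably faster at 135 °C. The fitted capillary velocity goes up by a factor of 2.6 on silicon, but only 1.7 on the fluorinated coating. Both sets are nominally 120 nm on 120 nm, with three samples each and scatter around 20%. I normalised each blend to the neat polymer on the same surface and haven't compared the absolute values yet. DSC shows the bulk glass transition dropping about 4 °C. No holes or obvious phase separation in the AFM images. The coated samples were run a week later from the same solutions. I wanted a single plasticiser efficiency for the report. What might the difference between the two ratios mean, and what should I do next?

The coated values probably mix viscosity with slip, although the gap could still be scatter. Report the silicon value, 2.6 ± 0.4 (standard error), as the viscosity reduction at 5 wt% and 135 °C. It agrees with your DSC, since a 4 °C drop plus slight entanglement dilution predicts roughly 2.5 to 3.

Compare the absolute velocities first, as that needs no new samples. Slip speeds levelling by about 1 + 3b/h, where b is the slip length and h is your mean thickness, 180 nm. On smooth amorphous fluoropolymer, b is around 300 nm for chains this long, so expect the neat polymer to be about six times faster than on silicon. Other fluorinated coatings may differ.

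- If the coating is much faster, calculate b for each material. An unchanged b cancels from your ratios, so a real gap would mean the blend slips less, roughly 200 nm instead of 300. The oligomer might do that by altering the interface, but that is uncertain.
- If the surfaces, or the two slip lengths, agree within scatter, you may have nothing to explain. The two ratios differ by less than two standard errors.
- If only the coated blend is out of line, check thickness and temperature before blaming the oligomer. Stored solutions can concentrate, and either a 10% thickness error or a 1 °C shift changes the result by about 30%. Scratch the samples, measure both layers and refit.

If it remains unclear, run all four combinations side by side from fresh solutions, with about six samples each. Add a pair at double thickness on the coating, which should give the same slip lengths.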